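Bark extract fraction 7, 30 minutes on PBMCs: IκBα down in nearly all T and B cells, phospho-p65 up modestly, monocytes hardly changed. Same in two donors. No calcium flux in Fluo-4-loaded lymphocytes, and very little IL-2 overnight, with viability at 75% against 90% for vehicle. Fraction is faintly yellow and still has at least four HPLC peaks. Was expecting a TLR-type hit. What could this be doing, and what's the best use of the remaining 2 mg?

My best bet is a direct PKC activator, such as a phorbol-type diterpene ester. Your pattern is what I'd expect from PMA alone at 30 minutes, with NF-κB active in nearly all T and B cells and little change in monocytes. Mimicking diacylglycerol is enough for this without calcium flux, but leaves little IL-2 because NFAT stays off. A TLR ligand should favor monocytes.

I'd spend about 0.2 mg on three tests, with 50 nM PMA and vehicle alongside:

- I'd titrate the fraction overnight with and without 0.5 µg/mL ionomycin. Strong IL-2 only in combination would be the most telling result.
- I'd pretreat with 1 µM sotrastaurin or Gö6983 for 30 minutes, which should preserve IκBα if PKC is responsible.
- I'd read phospho-ERK and IκBα at 5, 15 and 30 minutes, plus CD69 overnight. Each lineage should track its PMA control, including monocytes, which may respond at other times or through ERK. Without ERK or CD69 induction, the viability drop would make me suspect cell stress. Treated, unstained cells will check for fluorescence from the yellow material.

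Then I'd put 1.3 mg into HPLC, collecting the gaps as well as the peaks, since a potent minor component could explain everything. I'd test each cut and a recombined pool, run LC-MS/MS on the actives, and keep 0.5 mg dry at −80°C.

A source in Euphorbiaceae or Thymelaeaceae would strengthen the case. Meanwhile, I'd handle it as a potent irritant and possible tumor promoter.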